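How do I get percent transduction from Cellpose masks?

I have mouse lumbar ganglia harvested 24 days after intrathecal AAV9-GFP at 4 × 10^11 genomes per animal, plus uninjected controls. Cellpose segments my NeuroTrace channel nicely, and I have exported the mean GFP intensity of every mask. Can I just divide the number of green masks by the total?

Your spreadsheet may be missing some of the greenest neurons. After such doses they can be NeuroTrace-negative, so they never get a mask and your percentage comes out low.

Working blind, keep masks with visible nuclei (N) and count those above a cutoff set on your uninjected controls (P). Now display the masks over unsaturated GFP images. Count unmasked cells that pass the same cutoff and have neuronal size, shape and a nucleus (A), noting borderline objects separately. Present 100 × (P + A)/(N + A) next to 100 × P/N for each mouse. The formula is logical but unvalidated, and only your images can tell you whether A matters. Cells dark in both channels need another neuronal marker.

Masks also hide neuronal death. Knots of tiny nuclei may be satellite cells occupying a lost neuron's place, so record them and exclude them from N. Get adjacent hematoxylin and eosin sections scored blind for mononuclear cell increases and nodules, and check neuron numbers and sizes against controls. If there are lesions, state that you measured transduction among surviving neurons.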